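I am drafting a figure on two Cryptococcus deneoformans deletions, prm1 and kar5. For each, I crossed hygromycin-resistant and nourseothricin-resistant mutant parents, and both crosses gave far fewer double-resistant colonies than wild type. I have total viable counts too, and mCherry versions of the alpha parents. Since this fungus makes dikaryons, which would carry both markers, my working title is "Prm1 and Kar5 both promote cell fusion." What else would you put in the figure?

Add a direct measurement of fusion before keeping that title. Carrying both markers does not ensure that a dikaryon grows. Karyogamy often follows promptly on cell fusion in your species, and without Kar5 you can lose two thirds or more of the colonies while cells fuse normally.

Repeat the crosses with your mCherry parents, including wild type and crosses with just one mutant parent. Expect low kar5 counts in those one-mutant crosses too. At 24 hours, find about 100 pairs connected by conjugation tubes in each, and score the proportion with both cells red.

Plot two values side by side. F is that proportion divided by the wild-type proportion. R is double-resistant colonies per viable cell, likewise divided by wild type.

I expect low F for prm1 by prm1, but F near 1 for kar5. If pairing is equally frequent, R/F estimates relative outgrowth. This only implies that products stall or die, and Kar5 could have other roles, so check for unfused nuclei and track individual products before naming a mechanism.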